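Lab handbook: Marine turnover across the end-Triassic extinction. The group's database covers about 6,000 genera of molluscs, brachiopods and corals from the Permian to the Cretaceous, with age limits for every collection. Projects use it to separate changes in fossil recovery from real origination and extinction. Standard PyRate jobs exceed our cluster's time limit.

Most newcomers switch to Gibbs sampling, keep Gamma heterogeneity (-mG) and trust a flat trace. That pairing can produce steady replicates with widely different preservation rates. Nobody knows how often, so follow these steps.

1. Include occurrences either side of your interval to limit edge effects, and build ten replicates with one random age per collection.
2. Select the preservation model with -PPmodeltest, put any shifts at stage boundaries, and use -pP 1.5 0 so the data inform the prior.
3. Leave -mG out of Gibbs runs, because it probably impairs mixing. Run at least 10 million iterations with 10% burn-in, until every effective sample size tops 200.
4. Compare replicates' preservation rates in every bin, since pooling conceals nonconvergence. Rerunning on identical ages shows whether dating explains any disagreement.
5. Validate a subset against Metropolis-Hastings, expecting near-identical estimates.
6. For sharper diversification rates, export mean times with -ginput to LiteRate. Start at 200 million iterations and pool converged replicates after burn-in.
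7. Disclose that lineages share preservation rates, because that assumption remains untested.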